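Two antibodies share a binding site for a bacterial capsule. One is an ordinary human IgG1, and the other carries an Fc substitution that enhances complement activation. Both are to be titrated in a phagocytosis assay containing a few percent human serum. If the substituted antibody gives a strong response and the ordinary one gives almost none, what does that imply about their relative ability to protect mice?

Write the measured uptake as U(antibody, concentration, serum species, serum fraction). The screen varies the first two inputs and fixes the others. A low value therefore describes the parent in dilute human serum only.

A mouse changes both fixed inputs and brings its own Fc receptors and organ clearance. No algebra converts the plate ratio into a protection ratio. Indeed, one pneumococcal parent that is nearly inactive on the plate drives uptake in mouse serum and protects mice. Which difference explains that protection is unsettled, and other antibodies may behave differently.

The missing quantities must therefore be measured. Hold the human neutrophils and challenge strain constant, and titrate both antibodies in human and recipient-mouse serum at 2.5% and a higher fraction. If the separation shrinks, size the study for a smaller effect.

Next define R as parent dose divided by mutant dose at equal protection. Equal dosing can show that R exceeds one, but cannot show how far. Similar protection from a tripled parent dose puts R near three.

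Treat the screen as a provisional ranking, and compare mutant at dose D with parent at D and 3D, alongside buffer.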